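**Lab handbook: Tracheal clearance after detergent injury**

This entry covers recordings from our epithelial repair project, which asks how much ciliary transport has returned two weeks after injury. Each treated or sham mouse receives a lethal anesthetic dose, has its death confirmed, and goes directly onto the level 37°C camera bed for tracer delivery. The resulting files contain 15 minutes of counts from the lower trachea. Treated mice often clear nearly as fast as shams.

Most people would start by dividing the treated slope by the sham slope, and here that is correct. It fails in breathing mice, whose expiratory airflow can maintain about half of normal clearance without ciliated cells, or about 80% with immotile cilia. No fixed subtraction repairs that, since airflow matters most when cilia fail. These mice were dead before tracer delivery, so proceed normally.

1. Convert counts to percent cleared, 100 × (1 − remaining/initial), to allow for differences in deposited activity.
2. Fit approximately the first five minutes, using the sham curves to confirm the window, because clearance slows later.
3. Check that shams clear roughly 8–11% per minute, depending on the site, because cooling, delay and cannula damage depress transport. Experience with this preparation is mixed across laboratories, so also compare against our own reference recordings.
4. Report 100 × treated slope/sham slope with a confidence interval to show its precision. A value near 100 supports recovery of large-airway ciliary transport and needs no airflow correction.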